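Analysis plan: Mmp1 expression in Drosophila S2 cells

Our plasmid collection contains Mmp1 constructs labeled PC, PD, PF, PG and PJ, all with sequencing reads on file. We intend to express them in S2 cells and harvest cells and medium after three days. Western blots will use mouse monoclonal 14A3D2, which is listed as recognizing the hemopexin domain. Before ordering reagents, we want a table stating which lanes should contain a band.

Predictions will rest on alignment with the entire immunogen. The hemopexin label alone would predict signal from every construct, but the immunogen continues into alternatively spliced sequence.

We will first translate the inserts to verify that PD, PF and PG encode one protein, and treat them as one table entry. We will then partition the immunogen by isoform sharing. Secreted PF and GPI-anchored PC share about 30 residues just beyond the hemopexin domain that PJ lacks. The antibody detects PF and PC but misses PJ, which places its likely epitope there.

To verify our stocks, we will express tagged PF, PC and PJ beside empty vector, tagging PC just upstream of its anchor signal. We will probe simultaneously with 14A3D2 and rabbit anti-tag in separate fluorescence channels, expecting only tag signal from PJ. A catalytic-domain antibody will confirm expression.

Fractions will be scored separately. Secreted PF should run about 9 kDa below its cellular form, while PC should remain mostly in lysate. Unconcentrated medium may give weak bands. The epitope assignment will remain provisional without deletion or peptide competition.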